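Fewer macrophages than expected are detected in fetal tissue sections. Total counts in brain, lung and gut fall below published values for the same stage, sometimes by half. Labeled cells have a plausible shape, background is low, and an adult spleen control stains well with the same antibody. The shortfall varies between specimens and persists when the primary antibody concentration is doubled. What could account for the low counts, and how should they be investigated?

The likeliest explanation is that the stain misses a subset of fetal macrophages, through low marker expression or fixation masking. Adult spleen is rich in antigen and can stain well despite either problem, and extra antibody rarely overcomes masking.

The quickest test is to co-stain with an independent marker, such as Iba1 alongside F4/80, on adjacent sections with and without retrieval (citrate, pH 6, about 95°C for 10 to 20 minutes). Cells found only by the second marker favor changing or combining markers. Recovery after retrieval indicates masking, particularly if counts track fixation time. In that case, standardize fixation, for example to 4% PFA overnight at 4°C, opening larger fetuses for even penetration. Heat damages some F4/80 epitopes, so shorter fixation may work better for that antibody.

The next possibility is a mismatch with the published method. Section thickness, counting profiles instead of nucleated cells, or including meninges can shift totals substantially. Recount a few specimens manually using the paper's rules, and normalize to area or volume.

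Specimen differences come third. Numbers rise rapidly during development, so confirm stage morphologically, match section levels, and check DAPI for lost meninges or gut wall.

If counts remain low, compare with flow cytometry or a reporter line. Agreement would suggest a real strain difference, making littermate controls the better benchmark.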